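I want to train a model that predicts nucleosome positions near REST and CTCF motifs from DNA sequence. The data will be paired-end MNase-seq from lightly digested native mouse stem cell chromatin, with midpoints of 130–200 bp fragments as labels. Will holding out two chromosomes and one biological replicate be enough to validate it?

Training and test sets will share one assumption, that anything of the right size is the right particle. When different objects overlap in size, repeating the measurement just repeats the confusion. Protein chemists meet this when a hexamer elutes from a size-exclusion column like a tetramer, and it takes another kind of mass measurement to expose it.

At your motifs, occupied sites can produce 122–137 bp fragments, probably in part through protection by the factor complex. Your model could learn that these motifs attract nucleosomes, and pass validation because the held-out labels contain the same error.

So settle the labels first. Other groups' results are inconsistent, which makes it worth plotting length against motif distance at your own bound sites. Label flanking nucleosomes from about 162–188 bp, staying above any central cluster, and exclude 138–161 bp. Make 122–137 bp a separate, unidentified class, since at CTCF sites it may include fragile nucleosomes. Assign it a name only after factor ChIP in matching cells and H3 ChIP following both light and heavier digestion.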